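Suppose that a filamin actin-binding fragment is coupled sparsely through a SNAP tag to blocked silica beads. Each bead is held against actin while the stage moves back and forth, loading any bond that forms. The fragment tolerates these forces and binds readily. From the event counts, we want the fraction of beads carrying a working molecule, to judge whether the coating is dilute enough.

An anchored molecule survives each pull, so at event rate k it binds at least twice in time T with probability 1 − exp(−kT)(1 + kT). This exceeds 98% when kT = 6. A molecule merely adsorbed to the blocker probably leaves with its first pull, giving one event however long you wait.

Counting first events therefore mixes both populations, whereas second events separate them. Divide repeat binders by all beads tested, and take lifetimes only from repeaters. Because detachment is an inference, verify that ligand-free beads incubated with the complete fusion almost never bind twice.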